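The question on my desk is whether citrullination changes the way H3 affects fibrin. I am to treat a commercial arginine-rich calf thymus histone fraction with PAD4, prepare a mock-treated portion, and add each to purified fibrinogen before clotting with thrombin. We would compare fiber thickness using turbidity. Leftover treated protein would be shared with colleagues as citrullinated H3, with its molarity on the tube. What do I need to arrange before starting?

The words that matter are "arginine-rich fraction". They describe amino acid content and do not specify H3. In the type VIII-S product, tryptic LC-MS/MS finds H4 and H2 variants dominating and H3 in a minor place. PAD4 also modifies histones besides H3, so with that starting material I could not assign a difference between my two arms to citrullinated H3. Our own bottle needs checking before I spend any enzyme.

1. I will run untreated material on 15% SDS-PAGE, with known amounts of purified H3, H4, H2A and H2B in neighboring lanes. If the bands overlap, I will quantify H3 by immunoblot. LC-MS/MS can confirm which histones we have.

2. If the others are substantial, I will start by dosing by mass and call the product PAD4-treated mixed core histones. A workable opening range for fibrin is 50–100 mg/L total histone, though some readouts may stay flat.

3. I will quote an individual molarity only from a measured mass fraction. The value in µM is the fraction times total mg/L, divided by 15.3 for H3, 11.3 for H4, or about 14 for H2A or H2B.

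4. Most importantly, I will take recombinant H3 through the same PAD4 and mock treatments, confirm its citrullination, and test it beside the fraction. A control containing enzyme and reaction buffer without histone will cover carryover into the clot.

5. I will measure fiber diameters by electron microscopy, since turbidity in thrombin-clotted purified fibrin can climb even as fibers narrow. Clot behavior cannot vouch for the reagent either. Type VIII-S can make fibers thicker or thinner, and its turbidity increase can match that of the H1 fraction or fall well short.

I am ordering recombinant H3 for the main comparison, and only that preparation will go to colleagues labelled as citrullinated H3.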